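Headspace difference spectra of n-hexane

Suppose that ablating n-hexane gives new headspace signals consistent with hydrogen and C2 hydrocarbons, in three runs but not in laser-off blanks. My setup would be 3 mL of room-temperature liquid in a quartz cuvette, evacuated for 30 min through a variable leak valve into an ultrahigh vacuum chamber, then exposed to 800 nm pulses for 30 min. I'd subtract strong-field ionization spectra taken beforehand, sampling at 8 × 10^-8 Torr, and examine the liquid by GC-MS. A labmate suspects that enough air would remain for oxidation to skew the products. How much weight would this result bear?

Pumping on a liquid to remove its air works best when the liquid gives up dissolved gas readily and survives the pumping. Water is the familiar case, and hexane differs in holding roughly ten times more oxygen and having a vapor pressure near 150 Torr. That volatility helps, because escaping vapor sweeps air out. Your 3 mL could supply roughly 400 Torr·L of vapor, against several Torr·L of air in a small headspace, so you can flush it while keeping most of the liquid.

Your labmate's concern is fair, since a leak valve limits throughput and oxygen traps alkyl radicals efficiently. But even air-saturated hexane would contain only roughly 10 micromoles of oxygen in 23 millimoles of liquid, and pumping should reduce that. Hydrogen and C2 fragments form mainly in the hot focal plasma, where hexane vastly outnumbers oxygen. Residual air could add hexanols and hexanones and affect minor radical recombination products, but it would hardly create your signals. Your baseline spectrum will show remaining air at m/z 32 and 40, and GC-MS will show whether oxygenates matter.

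I also considered that strong-field ionization breaks hexane itself into hydrogen and C2 ions, so imperfect subtraction could mimic products. Evaporative cooling and rewarming could shift that background, but laser-off blanks share this history. A change in hexane pressure would also move its parent and larger fragments together. Scale the subtraction to m/z 86 at constant probe intensity, and check that m/z 2 and 26 to 28 rise while m/z 57 cancels.

I would treat the result as good qualitative evidence that ablation produces hydrogen and C2 hydrocarbons, with oxidation unlikely to change that conclusion. Relative yields would need gas standards, because ionization efficiencies and solubilities differ, and standards would also help distinguish acetylene, ethylene and ethane.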